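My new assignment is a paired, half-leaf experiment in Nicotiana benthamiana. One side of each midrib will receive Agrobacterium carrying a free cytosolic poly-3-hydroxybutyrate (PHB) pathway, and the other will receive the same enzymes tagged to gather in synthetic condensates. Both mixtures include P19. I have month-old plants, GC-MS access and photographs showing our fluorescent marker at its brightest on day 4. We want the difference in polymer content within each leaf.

The usual move would be to sample on day 4, while expression is high and before PHB can hurt the tissue. The flaw is that cytosolic polymer accumulates slowly and may be undetectable on days 3 to 5. Pairing removes leaf-to-leaf variation, but it cannot rescue a comparison between two blanks. What I need most is a second infiltration and a day 13 harvest.

On day 0, I will bring the pathway and P19 strains to an OD600 of 0.5, mix them equally and infiltrate about ten plants, marking each patch and including pathway-free controls. On day 5, every patch, controls included, gets its original mixture again from fresh cultures. On day 13, I will note any damage, then weigh and freeze about 100 mg per patch.

The ground tissue gets one methanol wash and two ethanol washes, each for an hour at 55°C. Next comes four hours at 100°C with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. I will add 4 mL of 0.9 M sodium chloride, silylate some of the lower phase, and calibrate the ratio of m/z 189 (PHB derivative) to 203 (standard) against pure PHB.

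Before calculating paired differences, I must see my reference, the free pathway, exceed both the controls and the quantification limit. A blank immunoblot at harvest will not disqualify it, because polymer can remain after the enzymes have faded. If the condensate side wins, that could reflect more stable enzymes as well as better catalysis.

This timing is workable but has not been optimized, and I cannot say how much the repeat dose adds beyond the wait. I will keep both unless a pilot with earlier harvests and singly infiltrated patches shows that I can do less.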